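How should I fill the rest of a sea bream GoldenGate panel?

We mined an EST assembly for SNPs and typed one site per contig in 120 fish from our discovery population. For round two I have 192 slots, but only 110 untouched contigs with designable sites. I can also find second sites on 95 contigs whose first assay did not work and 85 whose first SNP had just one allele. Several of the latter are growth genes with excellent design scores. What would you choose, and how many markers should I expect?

An EST SNP is predicted when a few reads disagree with the others in an alignment. Those reads often disagree at several positions, so sequencing errors or one unusual haplotype can generate a whole set of candidates. When a working assay finds only one allele in 120 fish, the whole set becomes doubtful. An assay that does not work has more likely met an intron or variant under its own oligos, which leaves other sites largely unaffected.

I would therefore use your 110 untouched contigs and 82 of the 95 failed ones. Treat those groups as about equally promising, and keep the new oligos off the failed positions.

Before ordering, review the old plots to confirm which assays were failed, monomorphic, polymorphic or likely paralogous. Heterozygosity over roughly 0.9 points to paralogy. When choosing among sites, look for three or more minor-allele reads, ideally from different fish. That threshold has not been validated, and it will enrich for common variants.

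The growth genes get no exemption for being interesting or scoring well. Include them only if you need those particular genes, and allow about half as many assays again per marker.

To predict the total, multiply round one's assay success by the proportion of its successful assays that were polymorphic. Apply that yield to comparable untouched and failed contigs, and two-thirds of it to any monomorphic ones. If your yield was 50%, the recommended panel would give about 96 markers. Filling the 82 spare slots from monomorphic contigs would lower that to the low eighties.

The supporting evidence is slim, so work out both rates by contig history after the run, with binomial confidence intervals, and update your priorities. In particular, retries of failed contigs may do worse where exons are short or polymorphism is very dense.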